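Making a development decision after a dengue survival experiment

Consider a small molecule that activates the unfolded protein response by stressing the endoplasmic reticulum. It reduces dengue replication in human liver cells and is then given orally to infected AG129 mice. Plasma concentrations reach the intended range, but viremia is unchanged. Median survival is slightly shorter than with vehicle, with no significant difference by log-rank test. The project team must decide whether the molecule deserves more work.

Failure at adequate exposure usually ends a project, on the assumption that the animal has everything the drug needs. AG129 mice lack type I and II interferon receptors. A host-directed drug may require interferon signaling even when its known action lies elsewhere, and its benefit in these mice can then shrink to nothing. The first three steps below determine how the failure should be read, and are best completed before any animals are dosed.

1. Culture bone marrow-derived macrophages from AG129 and wild-type mice in parallel. Compare drug with vehicle at concentrations that preserve viability, measuring both viral RNA and infectious titer.
2. Express inhibition in each genotype as log10(vehicle titer / treated titer), so that a value of 1 means a tenfold reduction. Test the genotype-by-treatment interaction. Dengue may grow poorly in wild-type cells, so verify that their vehicle titers lie well above the detection limit.
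3. Read the pattern. Activity confined to wild-type cells makes the survival experiment inconclusive, and the decision should wait. Activity in both makes the failure more credible. Activity in neither points to an effect limited to particular cell types.
4. Trace any difference to its cause with receptor-blocking antibodies or knockouts on a matched background. AG129 and C57BL/6 mice differ at many other genes.
5. Look for efficacy where interferon signaling is intact. Primary human cells are useful because ordinary mice clear dengue quickly. Protection against another virus in immunocompetent mice supports the regimen but cannot establish dengue efficacy.
6. Try reversing the mechanism with 4-phenylbutyrate, which relieves ER stress. Include a group receiving it alone, since any protection it provides could conceal reversal.

The slightly shorter median survival does not establish harm, although demonstrated toxicity or significantly worse disease would. Support for this approach comes from a single drug in unmatched strains, so interferon dependence remains unproven. A molecule active only in wild-type cells is reported as unresolved in vivo, which warrants further testing but not advancement.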